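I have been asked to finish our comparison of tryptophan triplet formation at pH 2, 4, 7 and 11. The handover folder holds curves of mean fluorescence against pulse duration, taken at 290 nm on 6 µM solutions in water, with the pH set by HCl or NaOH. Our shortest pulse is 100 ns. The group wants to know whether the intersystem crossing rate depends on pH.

If I fit these as they stand, I could wrongly conclude that acid suppresses the triplet. Unbuffered at pH 2, tryptophan brightens over 0.5–10 µs, covering the triplet decay. The likely reason is that excitation lowers the carboxyl pKa, gradually turning dim cations into brighter zwitterions. The other samples may also carry a weaker rise or, in alkali, a small extra decay, both of uncertain origin.

So my main job is to remake the whole set in 40 mM HEPES. It belongs even in the pH 2 sample, because it evidently speeds proton exchange well outside its buffering range.

1. I will use 0.477 g HEPES per 50 mL, keep tryptophan at 6 µM, and titrate before filling to the mark.
2. I will run 0, 1, 10, 20, 30 and 40 mM at pH 2 and top irradiance. I need the rise gone and the last curves overlapping, since a leftover rise can simply make a decay shallower.
3. I will record at about 1% duty cycle across 5–90 kW/cm², adding deoxygenated samples for a larger triplet amplitude.
4. At each pH, I will fit globally with a triplet, a radical (60–100 µs) and a slower dark state. Below saturation, the build-up rate is b = σΦ·τ·kisc, where σΦ is the excitation rate, τ the fluorescence lifetime and kisc the crossing rate. The triplet relaxes at b + kt with amplitude b/(b + kt), where kt is its decay rate.
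5. I will give each pH its own lifetime. Carrying 3 ns into acid could make kisc up to threefold too low.

My neutral sample should give kisc near 28 µs⁻¹ and kt near 0.74 µs⁻¹ in air. Those values are not independently established in acid. I must also state that our pulses cannot resolve a protonated triplet lasting about 26 ns.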